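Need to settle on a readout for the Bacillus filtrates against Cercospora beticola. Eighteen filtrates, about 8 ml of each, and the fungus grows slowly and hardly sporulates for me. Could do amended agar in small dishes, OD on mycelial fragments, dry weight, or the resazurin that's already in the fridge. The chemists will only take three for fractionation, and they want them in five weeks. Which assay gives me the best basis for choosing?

I'd use amended agar, which needs no spores and copes well with slow growth. Clumping makes OD noisy, dry weight uses too much filtrate, and resazurin needs uniform fragments and time to optimise, though it's the best fallback if volume runs short.

Mix filter-sterilised filtrate into PDA at 50 °C, at 5% and 20%, pouring three 35 mm dishes of 2 ml per dose. That uses 1.5 ml of each filtrate. Include matching uninoculated broth controls and a fungicide control. Add 3 mm plugs from colony margins, incubate at 25 °C and measure diameters at 7 and 10 days.

Retest the best six across five twofold dilutions from 20%, and send the three most potent. Start your source plates today, and freeze the chemists' share now.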